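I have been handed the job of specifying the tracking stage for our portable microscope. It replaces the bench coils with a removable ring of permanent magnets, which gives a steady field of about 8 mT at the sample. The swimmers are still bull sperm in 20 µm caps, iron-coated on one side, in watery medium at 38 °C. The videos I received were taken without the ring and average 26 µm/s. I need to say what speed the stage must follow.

My first thought was to use 26 µm/s, since the ring is only there to steer. But it does so by restraining the cap, just as coils do, and the flagellum responds to how the head is held. At 5–10 mT I should expect roughly 1.6–1.7 times the speed, so my working average is 42–44 µm/s. The extra comes from distance per beat, probably through an altered waveform. A fixed-beat simulation would miss nearly all of it.

That factor is not well established, so I need recordings on this instrument. I will film three-second clips at 500 frames per second with the ring off, on and off again, following the same cell where possible. I will smooth positions over 0.1 seconds for speed and read frequency from tail curvature. Speed should rise and fall while frequency stays put.

Permanent magnets can produce gradients, so I must also see whether empty caps drift. Then I will specify the stage from the fastest guided cells, with some headroom.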